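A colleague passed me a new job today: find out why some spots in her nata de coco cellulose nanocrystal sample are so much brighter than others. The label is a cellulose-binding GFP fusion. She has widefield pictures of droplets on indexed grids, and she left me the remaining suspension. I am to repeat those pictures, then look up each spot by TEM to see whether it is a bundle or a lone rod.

These paired images come from two different moments: light records crystals in water, and electrons record wherever evaporation left them. Any bundle I find could have formed in between, yet photographing dry would cost most of the glow. I need 1% gelatin, which anchors dispersed crystals, preserves GFP and still lets TEM show them. I'll blend equal masses of 2% gelatin and 0.002 mg/mL sample, give it 15 minutes at 45 °C, and cool it. After settling 5 µL for 2 minutes, I'll blot, image promptly, dry, and verify neighbor patterns in TEM without ever rewetting.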